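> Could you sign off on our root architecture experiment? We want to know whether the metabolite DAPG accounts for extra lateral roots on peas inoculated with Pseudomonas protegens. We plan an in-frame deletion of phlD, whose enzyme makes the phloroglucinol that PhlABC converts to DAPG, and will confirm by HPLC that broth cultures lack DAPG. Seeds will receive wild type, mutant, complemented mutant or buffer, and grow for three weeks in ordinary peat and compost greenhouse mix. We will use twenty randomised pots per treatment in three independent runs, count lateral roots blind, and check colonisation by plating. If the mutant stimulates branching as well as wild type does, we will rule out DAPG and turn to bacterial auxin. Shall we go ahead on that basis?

Ruling out DAPG requires that the mutant lack it on the root, whereas the HPLC check establishes its absence only in broth. Deleting phlD removes the supply of phloroglucinol but leaves PhlABC ready to convert any that arrives from elsewhere.

Broth should offer essentially none. Peat and compost, however, are rich in decaying plant phenolics, and phloroglucinol is a known intermediate in microbial breakdown of flavonoids and tannins. Pea seed coats and roots add flavonoids, and resident pseudomonads may release the precursor directly. Little is needed: ten micromolar DAPG, roughly where roots can respond, in one millilitre of rhizosphere water takes only about 1.3 micrograms of phloroglucinol. A pot contains tens of grams of organic matter or more, turning over for three weeks. Other microbes will compete for the precursor, so rescue is a risk of uncertain size, but a dense inoculum on the root is well placed to capture it.

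If that happened, wild type, mutant and complemented mutant would all stimulate branching, exactly as they would if DAPG were irrelevant. Buffer pots would not expose the problem, since they lack the added population of converting cells.

Other objections carry less weight. DAPG made entirely by native bacteria contributes to the buffer baseline. Polar effects are addressed by the in-frame deletion and complementation, and poor establishment by plating. Phloroglucinol also regulates pyoluteorin production in this species, but that chiefly complicates a loss of branching, rather than the unchanged branching on which this decision rests. With sixty pots per treatment and an assumed 25% variation, differences of around 13% should be detectable, so replication is reasonable.

Approval should therefore depend on changing the mutant. Delete phlA, phlC and phlB together with phlD, and complement with the whole set, which takes little more work as the strain has yet to be built. The pot design can stay as proposed. If a strain unable either to make or to convert phloroglucinol still matches wild type, DAPG can be set aside as a requirement with good confidence, and auxin becomes the sensible next candidate.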